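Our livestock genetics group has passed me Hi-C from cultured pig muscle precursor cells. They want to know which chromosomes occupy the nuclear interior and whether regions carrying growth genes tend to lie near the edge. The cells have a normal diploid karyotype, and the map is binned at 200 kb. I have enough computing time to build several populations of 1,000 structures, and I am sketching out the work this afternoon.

Contacts between chromosomes are individually rare, but there are so many that together they determine where chromosomes sit in a model. If I trim everything under 1% as background, I can end up with nicely folded pig chromosomes at the wrong depths and with blurred A/B compartments.

My main decision, then, is to give interchromosomal contacts their own final cutoff of about 0.002. Multiplying probability by population size, that retains contacts present in only two of my 1,000 structures. I must resist retreating to 0.008 just because two sounds so few, as that would still remove essential positional information.

I will work downward from frequent contacts to rare ones, perhaps ending with stages at 0.02, 0.008, 0.004 and 0.002. Every stage needs repeated rounds of allocating contacts to structures and optimizing coordinates until it converges.

Next I will repeat the build from independent starts and compare radial profiles and compartment segregation. A shift between late stages that exceeds the scatter between builds means the cutoff is still shaping my answer. A good violation score cannot settle this, because it only describes contacts I included.

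I also need measurements kept out of the fit, and FISH on a few central and peripheral loci seems the most practical. If the library has few interchromosomal pairs, I will seek lamin DamID and additional FISH as restraints. DamID would also be worth having if these nuclei flatten in culture, where Hi-C alone may predict lamina association poorly.

The basis for 0.002 is narrow, coming from noise-free fibroblast simulations, and it may not be optimal here. I can check by declaring one pig population the truth, computing its contact map, and reconstructing it in triplicate at several cutoffs. I would adopt a cutoff that restores the known radial profiles. That calibration becomes necessary if I change the bin size, structure count or modeling method.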